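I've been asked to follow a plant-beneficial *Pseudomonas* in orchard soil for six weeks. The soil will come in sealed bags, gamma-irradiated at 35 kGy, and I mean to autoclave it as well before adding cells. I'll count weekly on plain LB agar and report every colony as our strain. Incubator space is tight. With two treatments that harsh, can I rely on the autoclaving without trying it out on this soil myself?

No, I can't. Heavily irradiated soil can still contain living bacteria, and although autoclaving is a workable extra treatment, it has not been proven to ensure sterility. Any other organism that grows on my LB plates would be scored as *Pseudomonas*, making its survival look better than it is. I'll keep the autoclaving and make room for controls.

1. Within a few days before inoculation, I'll put the equivalent of 40 g of dry soil into each 500 mL screw-capped glass bottle. These will be the incubation vessels, so the soil won't need transferring afterward.
2. I'll loosen the caps and autoclave once at 123°C and 17 psig for 20 minutes, treating every bottle alike.
3. When the soil is cool, I'll inoculate the experimental bottles and bring the controls to the same moisture with sterile water alone.
4. Both sets will share the same incubator and watering schedule. A blank plate on the first day can't tell me what will be there after weeks in moist soil.
5. I'll plate control soil on LB at the start, at week three and at week six, extracting it just as I do the samples and including undiluted extract. I'll keep those plates for at least a week so that slow colonies have time to appear.

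If the plates stay blank, I can use my LB counts and report the detection limit, which is one colony divided by the grams of soil represented on the plate. If colonies appear, I'll autoclave uninoculated soil and retest it for a new run, or count on a selective medium that grows our strain and yields nothing from control soil.

Should there really be no room for controls, I'll still autoclave, and I'll identify representatives of each colony type before recording any count as *Pseudomonas*.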